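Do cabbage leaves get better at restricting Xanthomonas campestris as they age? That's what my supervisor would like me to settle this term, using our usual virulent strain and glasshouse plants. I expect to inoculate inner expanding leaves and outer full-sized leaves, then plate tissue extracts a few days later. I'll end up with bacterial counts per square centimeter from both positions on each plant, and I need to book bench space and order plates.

I'd better order enough for two strains. In Arabidopsis Col-0, virulent DC3000 can grow to similar levels in young and mature leaves while a weaker, coronatine-deficient mutant reveals that the young ones are more susceptible. Reports differ between labs, and it isn't a rule for all pathogens: wild-type Xanthomonas shows an age difference in dip-inoculated cotton. For cabbage, then, it's a possibility I need to test. Equal counts from our usual strain alone wouldn't prove equal resistance.

I'll request an existing attenuated derivative of our strain and inoculate it and the parent separately, at the same dose, into both leaf ages. I'll avoid senescent outer leaves and use day-zero counts to catch uneven delivery. For each strain, the age gap is young minus mature mean log₁₀ CFU/cm², with a confidence interval. The age × strain interaction tests whether those gaps differ.

Clear gaps of similar size would let me drop the derivative under these conditions. Very wide intervals would mean repeating with both. If the derivative's gap is clearly larger, I'll keep and report both strains, leaving the mechanism out of my conclusions.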